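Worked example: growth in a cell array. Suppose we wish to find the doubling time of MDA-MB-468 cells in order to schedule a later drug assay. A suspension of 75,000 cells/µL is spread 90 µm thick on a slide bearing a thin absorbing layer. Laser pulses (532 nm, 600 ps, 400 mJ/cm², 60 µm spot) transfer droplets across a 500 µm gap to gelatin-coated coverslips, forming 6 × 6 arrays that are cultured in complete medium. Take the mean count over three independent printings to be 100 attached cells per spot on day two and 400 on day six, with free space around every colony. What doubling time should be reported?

The count rises fourfold in four days, which is two doublings. The question is whether printing or crowding makes that interval unrepresentative.

The film directly beneath a 60 µm spot holds roughly 0.25 nL, or about 20 cells. A jet can draw liquid from a wider area, so 100 cells after two days is plausible, and the initial number does not enter the calculation anyway. Transfer could kill or stall some cells, but acute death and reattachment mostly play out within the first day, before the first count. Even a residual lag of half a day would only change the underlying doubling time from 48 to 42 hours.

Space and nutrients could also limit growth. At roughly 300 µm² per cell, 400 cells occupy a patch about 0.4 mm across. Its centre may be somewhat crowded, but the edges are free and these tumour cells are only weakly contact inhibited. The whole array reaches about 14,400 cells, whereas a millilitre of medium supports several hundred thousand, so depletion is unlikely.

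The doubling time to report is 96 hours × ln 2 / ln 4, or about 48 hours. This is the net value for days two to six under these culture conditions, and it is a reasonable basis for scheduling the drug assay.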